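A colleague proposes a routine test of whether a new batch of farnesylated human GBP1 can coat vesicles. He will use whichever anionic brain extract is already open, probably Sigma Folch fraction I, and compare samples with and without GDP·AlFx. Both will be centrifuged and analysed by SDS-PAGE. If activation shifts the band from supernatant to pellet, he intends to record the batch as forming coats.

This plan could pass a sample with no coats in it. Activation also produces free polymers that sediment unaided, and they are the main product beside Folch. Leaving out nucleotide does not control for them.

He should specify Avanti porcine brain polar lipid, which GBP1 coats, and add an activated sample lacking liposomes. Because reports of the extract effect are mixed across labs, he should image his Folch sample too.

Suitable conditions are 10 µM GBP1, 0.5 mg/ml liposomes sized to 100 nm, and a buffer with magnesium, plus 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. Following 10–15 minutes at room temperature, samples should be diluted tenfold and negatively stained for electron microscopy. Only a layer about 30 nm thick following the membrane counts as a coat. Single or stacked discs about 60 nm wide do not.

If nothing is coated, he should try new lipids when the liposome-free grid shows polymers, or examine farnesylation and activation when it shows none. If either lipid is coated, he should pass the batch and use that lipid.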